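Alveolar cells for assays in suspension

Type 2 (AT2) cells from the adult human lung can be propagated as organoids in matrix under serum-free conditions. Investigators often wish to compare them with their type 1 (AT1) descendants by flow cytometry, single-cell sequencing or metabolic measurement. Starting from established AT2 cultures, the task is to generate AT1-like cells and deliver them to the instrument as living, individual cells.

Add a LATS inhibitor, such as TRULI at a trial concentration of 10 µM, to unaltered expansion medium for seven days. The resulting YAP activation induces AGER even with Wnt activators and growth factors present. Removing these as well, as is conventional, yields strong markers but can produce unhealthy organoids that are difficult to disperse alive. Expect AT2 cells mixed with mostly transitional AT1-like cells, and allow up to thirty minutes in TrypLE, inspecting every four. Because the survival advantage has not been quantified, count live AGER-positive singlets per dome.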